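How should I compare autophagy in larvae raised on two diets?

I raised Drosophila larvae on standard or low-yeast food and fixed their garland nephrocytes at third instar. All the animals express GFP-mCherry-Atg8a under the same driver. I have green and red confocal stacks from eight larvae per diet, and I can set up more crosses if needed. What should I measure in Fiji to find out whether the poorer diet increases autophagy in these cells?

Most people would start by thresholding the images and counting red-only dots, as in fat body. In garland nephrocytes, that could rank your diets backwards. These cells appear to digest the reporter so quickly that large, scorable vesicles do not build up, and inducing autophagy makes them dimmer. The mCherry signal is also irregular, so red/green ratios are unreliable.

Measure whole-cell GFP, and read a decrease as more autophagy.

1. Match the driver, temperature and number of UAS transgenes, since you are assuming equal reporter production.
2. Alongside the diet groups, raise a neutral RNAi control, Tor RNAi to induce autophagy and Atg5 RNAi to block it. Use the neutral genotype for both diets.
3. Choose one set of imaging settings that keeps the dimmest controls above background and the brightest unsaturated.
4. Outline each cell in a consistent plane and record mean GFP minus background, without segmenting dots.
5. Average cells within each larva by a fixed rule, such as the three brightest representative cells.
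6. Calculate relative GFP = larval mean / mean of the standard-food control larvae. Values below one suggest increased autophagy.
7. Compare diets with larvae as replicates. Eight is a reasonable start, but judge that from your controls.

The evidence for this readout is thin and results differ between labs, so first confirm that Tor RNAi lowers GFP and Atg5 RNAi raises it in your hands.

A poor diet can also alter protein synthesis and cell size. Check that plain GFP under the same driver is unchanged on low yeast, and that Atg5 knockdown restores the reporter signal. If the finding matters, look for autophagic vesicles by electron microscopy. Report your numbers as a relative index, because they are not calibrated to a degradation rate.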